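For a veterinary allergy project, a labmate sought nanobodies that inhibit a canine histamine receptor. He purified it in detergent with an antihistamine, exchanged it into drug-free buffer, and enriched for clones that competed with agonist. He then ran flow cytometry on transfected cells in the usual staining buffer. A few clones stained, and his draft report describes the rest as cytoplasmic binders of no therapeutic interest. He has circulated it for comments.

The stain does not support the cytoplasmic label. Agonist competition favors clones near the pocket, and some may bind well only when they can also contact the antihistamine. This can happen even when the drug was removed before selection.

He should repeat the whole set with vehicle, that same antihistamine, an agonist, and at least two antagonists with different sizes and substituents. A related antihistamine cannot replace the original.

Cells should sit in 10 µM drug at 4°C for 30 minutes before an equal volume of nanobody is added, giving 250 nM for one hour. The drug must remain saturating, normally at 5 µM, until acquisition ends. Among cells positive for a surface tag, fivefold over drug-treated, receptor-negative controls is a sensible first cutoff. Clones that fail everywhere should be reported as unassigned and tested after permeabilization.

How many will reappear is uncertain, because the evidence across receptors is thin. Any that do are candidate allosteric modulators. He should titrate them with and without their partner drug, and include it in functional assays.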